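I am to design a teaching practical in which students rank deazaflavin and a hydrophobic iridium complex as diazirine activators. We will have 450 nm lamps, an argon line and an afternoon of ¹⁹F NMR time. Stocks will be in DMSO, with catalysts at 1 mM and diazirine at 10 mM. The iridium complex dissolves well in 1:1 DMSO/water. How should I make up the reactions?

My instinct is to use one master mix, but that lets the less soluble candidate choose the environment for both. Whenever one competitor's needs set the conditions, the other may be working far from its best. I remember this from lung cell culture: the support cells that tissue-derived cells need make stem-cell-derived ones lose their identity, so identical cultures exaggerate the difference.

My equivalent of those support cells is DMSO, and here the harm is known. Deazaflavin under light converts it to dimethyl sulfone, speeding its own breakdown. With a half-DMSO master mix, the whole class would underrate deazaflavin and take their agreement as proof.

So I'll have them prepare deazaflavin in 980 µL PBS at pH 7.4, adding 10 µL of diazirine stock and then 10 µL of catalyst stock. The resulting 2% DMSO is tolerated, and I won't add more, since no threshold is established. Iridium goes in 1:1 DMSO/water at the same concentrations. After 10 minutes of argon, they'll irradiate for 1, 2, 5 and 15 minutes and calculate conversion against dark controls. One pair will swap the solvents, and every reported ranking must name its medium.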